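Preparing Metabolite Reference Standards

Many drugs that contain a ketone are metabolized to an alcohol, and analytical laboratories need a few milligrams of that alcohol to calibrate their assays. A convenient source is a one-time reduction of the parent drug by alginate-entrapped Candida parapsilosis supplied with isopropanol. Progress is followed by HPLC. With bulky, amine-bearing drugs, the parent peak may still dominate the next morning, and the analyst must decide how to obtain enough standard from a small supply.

Gel the cell slurry in chilled 2% w/v zinc chloride, leave it for 12 hours, and wash the beads three times in 50 mM Tris at pH 7.5. The crosslinking ion influences catalysis, and customary calcium beads can leave considerably more of a slow substrate unreduced. Neither the long zinc exposure nor an amine in the substrate rules out this benefit. Zinc beads deteriorate faster when recycled, but a standard is made only once. Because support is limited to one strain and few ketones, run calcium beads alongside and check both conversion and enantiomeric excess.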